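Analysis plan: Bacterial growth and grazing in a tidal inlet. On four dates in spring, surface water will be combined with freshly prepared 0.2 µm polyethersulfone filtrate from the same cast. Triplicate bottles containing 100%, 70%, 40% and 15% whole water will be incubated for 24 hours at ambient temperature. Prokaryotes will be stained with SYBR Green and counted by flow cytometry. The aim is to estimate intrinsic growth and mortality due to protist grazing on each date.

Every bottle will be counted at time zero, and net growth will be calculated as ln(Nₜ/N₀)/t from measured counts. Scaling the whole-water count by dilution would understate N₀, because about a tenth of coastal prokaryotes commonly pass these filters.

Starting counts will be checked against N × [D + (1 − D) × f], where N is whole-water abundance, D is the whole-water fraction and f is the fraction passing. We will plan on f = 0.12, allowing 0.09-0.15 for polyethersulfone. The 15% bottles should therefore start near 25% of ambient abundance, and nominal values would inflate their growth by about 0.5 per day.

Because that default is thinly supported and depends on membrane material, f will be measured on each date as filtrate count divided by whole-water count. Thresholds will include dim cells, and filtrate will not be subtracted as a blank.

Net growth will be regressed on D, which still represents relative grazer abundance. The intercept estimates growth, and the negative of the slope estimates grazing. Filtrate-only bottles will also be incubated. Passing cells are smaller and taxonomically different, so we will report that community composition varies with dilution.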